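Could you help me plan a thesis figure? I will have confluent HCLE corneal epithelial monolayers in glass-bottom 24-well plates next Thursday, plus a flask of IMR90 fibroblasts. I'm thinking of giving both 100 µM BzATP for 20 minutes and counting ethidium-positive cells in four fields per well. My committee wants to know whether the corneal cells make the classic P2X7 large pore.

A nucleus scores positive once enough ethidium has entered and bound nucleic acid to cross your threshold. Early and late responders therefore look alike in a final count, which also says nothing about bigger molecules. In your conditions, HCLE ends up near fibroblasts in ethidium-positive fraction despite starting later. The larger TO-PRO-3 enters most fibroblasts but is undetectable in attached HCLE cells.

On Thursday, divide each line between ethidium wells and TO-PRO-3 wells. For each dye, include vehicle, BzATP, and BzATP plus a selective P2X7 antagonist. Image continuously for your 20 minutes at 37°C with 5% CO2. Plot first uptake times beside positive percentages, leaving out shedding cells because they stain with TO-PRO-3. Proceed only if IMR90 admits both dyes and the antagonist reduces that entry. Attribute HCLE uptake to P2X7 only if it falls too.

A truncated receptor might prevent large pores, or ordinary pores might be too few to give a TO-PRO-3 signal, and these measurements cannot choose between them. If only ethidium enters, make that your figure's conclusion, state the conditions, and call the pore neither present nor absent.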